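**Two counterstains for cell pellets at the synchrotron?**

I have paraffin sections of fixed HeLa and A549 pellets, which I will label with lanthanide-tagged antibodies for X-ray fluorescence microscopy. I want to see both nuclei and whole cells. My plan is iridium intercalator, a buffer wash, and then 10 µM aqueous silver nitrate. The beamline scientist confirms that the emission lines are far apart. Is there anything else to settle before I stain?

Elements that a detector separates perfectly can still end up in the same particle. Silver nitrate following an iridium intercalator can produce flakes of both metals, even at your concentration. Whole cells may look well stained, yet both maps gain false signal, their per-cell values become correlated, and flakes may imitate nuclei. The iridium map stays contaminated whatever you do with the silver data.

Drop the silver step. Your sequence after antibodies becomes Tris-buffered saline twice, intercalator for ten minutes, buffer for five, a short dip in doubly distilled water and overnight drying at room temperature.

Get cell bodies from well-stained antibody channels, such as pan-cytokeratin and CD44. Compute (I − P0.5)/(P99.5 − P0.5) for each, where I is intensity and P denotes that channel's percentiles. Limit the results to 0–1, average them, and segment alongside iridium.

This incompatibility has been noticed in practice but not characterized. Should silver prove indispensable, try iridium only, silver only and both on spare pellet sections, with a water wash before silver. Proceed only if no flakes appear and the nuclear pattern survives.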